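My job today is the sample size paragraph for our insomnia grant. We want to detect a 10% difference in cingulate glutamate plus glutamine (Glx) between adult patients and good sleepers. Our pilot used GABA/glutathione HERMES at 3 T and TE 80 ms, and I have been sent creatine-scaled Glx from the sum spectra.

I need about 16 × (CV/10)² people per group for 80% power at two-sided α = 0.05, where CV is SD/mean in percent. Despite avoiding subtraction, sum Glx usually scatters more than GABA-difference Glx and can track linewidth. Assuming 25% versus 15% means recruiting 100 versus 36. Labs disagree on this pattern, so I will check both CVs and linewidth correlations in our pilot. Still, neither measure reliably orders people like short-TE PRESS, even rescaled. I will budget same-voxel PRESS as primary and size the study on its CV.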